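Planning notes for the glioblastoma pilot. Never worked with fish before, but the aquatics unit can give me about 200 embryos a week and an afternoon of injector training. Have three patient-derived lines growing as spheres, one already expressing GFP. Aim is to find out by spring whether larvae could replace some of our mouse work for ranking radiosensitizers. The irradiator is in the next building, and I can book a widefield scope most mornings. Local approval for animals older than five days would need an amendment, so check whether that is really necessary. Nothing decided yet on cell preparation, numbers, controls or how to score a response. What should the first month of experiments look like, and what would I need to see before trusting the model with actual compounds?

I'll spend month one establishing whether the GFP line engrafts and shows a radiation dose response. Injecting at 2 days post-fertilisation, irradiating at 3 and finishing before 120 hours should avoid the amendment, though I'll confirm the cutoff for warmer rearing.

Week one is for training with dye and checking that fish and spheres tolerate 34 °C. In week two, I'll dissociate with Accutase, strain, and inject 100 to 200 cells (over 90% viable) into the midbrain, using PVP to reduce clogging. Yolk is easier, but cells that grow in brain may stall or shrink there. This varies between labs, so I'll try both sites and image daily before choosing.

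In weeks three and four, I'll compare 0, 2, 5 and 10 Gy, randomising about 20 well-engrafted larvae per group and including irradiated uninjected fish. Shams travel next door too, in the same insulated box. I'll score each larva's GFP area blind, relative to its own baseline, and fix some for cleaved caspase-3. The other lines should ideally get GFP, since membrane dyes persist in debris.

Before trying compounds, I'd want roughly 80% control survival, stable or growing grafts, and a dose response across three clutches. Then a known sensitiser, such as an ATM inhibitor, must beat both radiation alone and drug alone, and a few compounds should rank as they do in mice. Two days may miss delayed radiation death, so a flat response despite good grafts would justify the amendment. I'd then check that untreated grafts last, since some yolk grafts drop at 5 to 6 days post-fertilisation, possibly through host immunity, though mine may not.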